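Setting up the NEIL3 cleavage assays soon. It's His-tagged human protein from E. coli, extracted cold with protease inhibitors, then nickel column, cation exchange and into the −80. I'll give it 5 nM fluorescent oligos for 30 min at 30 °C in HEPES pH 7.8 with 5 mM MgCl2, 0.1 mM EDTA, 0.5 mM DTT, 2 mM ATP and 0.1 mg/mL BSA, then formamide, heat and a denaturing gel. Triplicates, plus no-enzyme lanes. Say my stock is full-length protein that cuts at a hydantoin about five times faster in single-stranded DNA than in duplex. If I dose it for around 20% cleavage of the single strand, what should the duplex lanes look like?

Let's start with the arithmetic. If cleavage is roughly first order, 20% product means that rate multiplied by time is about 0.22. Dividing by five gives 0.045, or about 4.4% cleavage. We're early enough in the reaction that substrate depletion barely compresses the difference.

Could NEIL3 fragment during the incubation, leaving us measuring a free glycosylase domain with a different preference? To matter, a substantial share would have to be clipped within 30 minutes, or the fragment would have to be much more active. We're starting with full-length protein after two columns, at only 30 °C, with BSA present. Any carried-over protease should be scarce, so extensive clipping is unlikely. Simple loss of activity would affect both reactions similarly and be largely absorbed into our dose calibration.

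We should also consider whether the duplex really is duplex. If 10% of the labelled strand stayed unannealed, it would contribute roughly two percentage points of cleavage, lifting our total to about 6%. An ordinary assay-length oligo should stay paired at 30 °C in 5 mM magnesium, so annealing with a slight excess of complement makes this a small concern.

So we should expect mostly intact substrate in the duplex lanes, with a faint product band of about 4 to 5% of the lane signal after subtracting the no-enzyme background. With the same labelled strand, it should run at the same position as the single-strand product and be roughly a fifth as intense. We just need an exposure that detects it without saturating the uncut band.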